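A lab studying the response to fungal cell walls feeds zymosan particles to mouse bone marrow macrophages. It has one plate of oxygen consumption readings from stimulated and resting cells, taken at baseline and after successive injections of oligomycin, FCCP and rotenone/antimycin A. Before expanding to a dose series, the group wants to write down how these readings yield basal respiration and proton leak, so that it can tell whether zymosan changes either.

The sensor counts all oxygen use. Let A be ATP-linked respiration, L proton leak and N consumption outside mitochondria. The last baseline reading is B = A + L + N, and the oligomycin minimum is O = L + N.

Rotenone/antimycin A should leave only N. Suppose, however, that giving it after FCCP provokes extra consumption, X. The final reading becomes R = N + X, so:

B − R = A + L − X

O − R = L − X

Both estimates lose X, which was absent when B and O were recorded. Leak turns negative first, and basal respiration follows once R exceeds B.

This can happen in macrophages heavily infected with mycobacteria, probably through an oxidative burst. The evidence is narrow and may not extend to zymosan, so start with a pilot that separates N from X.

1. Divide both resting and stimulated cells into two sets of at least six wells on one plate.
2. Give one set the usual injections. Give the other oligomycin, vehicle and rotenone/antimycin A at the same times.
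3. Normalize the rates and confirm that the sets overlap before the second injection.
4. For each condition separately, estimate N by averaging the vehicle wells' minima after rotenone/antimycin A.
5. Compare R with N. If they agree, the ordinary calculation will do. If R is higher, keep both sets throughout the dose series.
6. Calculate basal respiration as B − N and leak as O − N. Leak should fall between zero and basal respiration.

ATP-linked respiration, B − O, needs no adjustment because the background cancels. The background during the FCCP peak remains unknown, so calculate maximal respiration as both peak − R and peak − N, and say whether the choice alters your conclusion. Spare capacity, peak − B, may also contain burst consumption.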